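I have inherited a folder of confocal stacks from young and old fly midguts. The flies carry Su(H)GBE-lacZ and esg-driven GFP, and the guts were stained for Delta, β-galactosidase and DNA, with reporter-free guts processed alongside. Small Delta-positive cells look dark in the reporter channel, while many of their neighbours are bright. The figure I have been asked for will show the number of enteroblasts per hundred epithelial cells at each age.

Do those dark cells matter? They would if I had to measure Notch activity in stem cells, because their low baseline escapes Su(H)GBE-lacZ. That job would call for E(spl)mβ-lacZ and a Notch RNAi control. My figure is an enteroblast count, though, and identifying enteroblasts is what the present reporter does well. I can use these stacks as they are.

I will hide the age labels, select the same midgut region throughout, and segment epithelial nuclei from the DNA channel. The reporter-free guts will show me the staining background, so I can set a consistent cutoff for clear β-galactosidase labelling. I will score GFP-positive, Delta-negative progenitors above that cutoff as enteroblasts. Because β-galactosidase is stable and may linger as cells mature, I will also check nuclear size to keep large enterocytes out of that tally, especially in old guts.

For each gut, I will divide enteroblasts by total epithelial cells and multiply by 100. Then I will compare ages, treating each gut as one replicate.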